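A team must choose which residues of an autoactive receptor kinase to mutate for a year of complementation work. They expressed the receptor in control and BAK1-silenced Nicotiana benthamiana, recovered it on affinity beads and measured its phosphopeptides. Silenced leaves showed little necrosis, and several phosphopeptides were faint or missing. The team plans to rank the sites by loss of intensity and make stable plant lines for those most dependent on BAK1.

The ranking is useful only if it reflects phosphorylation per receptor molecule. When there is less receptor, all its phosphopeptides weaken, and the faintest disappear first. The top candidates might then be merely the peptides that are hardest to detect.

Such a shortage is a real possibility. Although kinase-dead receptors often accumulate above their autoactive counterparts, depleting a partner can have the opposite effect, as BAK1/SERK3 silencing does on SOBIR1. How widely this applies is uncertain, so begin by measuring it. Harvest about 40 hours after infiltration with P19, ahead of necrosis, and compare receptor immunoprecipitated from equal total protein. If the silenced sample contains less, suspend the ranking. Normalisation cannot recover a signal that has fallen below detection.

Obtain better material from unsilenced leaves. Combine the receptor separately with a neutral construct, wild-type BAK1, and the untagged dominant-negative variants D416N and C408Y. Use starting OD600 values of 0.5 for each construct and 1 for P19, and alter the inoculum until receptor accumulation matches.

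Run the recovered receptor on a gel and apply Pro-Q Diamond, followed by Sypro Ruby. For its band, calculate:

Relative phosphorylation (%) = 100 × (sample Pro-Q / sample Sypro) / (control Pro-Q / control Sypro).

A kinase-dead receptor indicates background staining. Less necrosis and lower relative phosphorylation with the variants than with wild-type BAK1 support dependence on a functional co-receptor. Testing the variants against Cf-4 with Avr4 checks that the requirement also holds when a ligand starts the response.

Now repeat the peptide measurements on the matched samples, normalising each phosphopeptide to unmodified peptides from elsewhere in the receptor. Choose sites whose normalised signal falls reproducibly. Describe them as dependent on functional BAK1, because neither direct phosphorylation by BAK1 nor the order of events has been established.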